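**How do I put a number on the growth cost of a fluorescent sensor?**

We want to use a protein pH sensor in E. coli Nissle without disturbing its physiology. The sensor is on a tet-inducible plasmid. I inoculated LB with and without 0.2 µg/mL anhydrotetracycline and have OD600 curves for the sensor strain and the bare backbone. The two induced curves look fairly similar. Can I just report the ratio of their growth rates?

**Accepted answer**

Curves like yours can contain two sources of slowing: the sensor itself, and a response of backbone-carrying cells to inducer given at inoculation. The second needs no insert and does not show up in plasmid-free cells. If it is holding back both strains, your ratio could be near one even for a burdensome sensor.

Overlay your backbone curves with and without inducer. A gap exposes the problem, but avoiding it takes a new run with later induction.

Grow at least three independent cultures of each strain from OD600 0.05 to **0.5 before adding any inducer**. Halve each one, add your usual dose or solvent, and read every half hour for four hours, diluting as needed. At a preset time, say two hours, work out log2(current OD / OD when dosed). Subtract the solvent half's doublings from the induced half's. A more negative answer for the sensor than for the backbone indicates a cost.

Don't assume 0.5 transfers to Nissle, as the evidence is thin. If the backbone still slows, dose later or lower, and check that the cells still fluoresce. This short window can also miss a small burden.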